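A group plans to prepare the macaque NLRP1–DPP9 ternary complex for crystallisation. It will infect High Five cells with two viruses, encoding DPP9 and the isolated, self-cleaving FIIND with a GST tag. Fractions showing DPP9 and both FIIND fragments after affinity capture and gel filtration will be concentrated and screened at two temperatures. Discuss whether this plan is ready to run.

Model answer. The plan approves its product by markers that would also be present if the last step had failed. Such markers inflate apparent success. Stem-cell-derived pancreatic progenitors, for example, can carry the expected identity proteins yet give few insulin-producing cells, so protocols must be judged by final yield.

Here the markers are gel bands. A UPA band looks the same whether it comes from an assembled FIIND or from a free UPA occupying DPP9's active site. The group might therefore screen a binary mixture in the belief that it is ternary.

With human proteins this can happen, because autocleaved FIIND stays tightly assembled and yields too little free UPA. Pull-down and gel filtration succeed, but SEC–MALS leaves essentially DPP9 dimer. Laboratories report mixed results, and for macaque proteins this is only a suspicion.

The plan needs a pilot comparison. Add a third virus encoding SUMO fused directly to macaque UPA, at the position matching human residue 1213. Analyse both preparations by SEC–MALS at 0.5–1 mg/ml. Screen material whose leading peak exceeds the DPP9 dimer by roughly 50–65 kDa, as expected for one FIIND plus one UPA.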